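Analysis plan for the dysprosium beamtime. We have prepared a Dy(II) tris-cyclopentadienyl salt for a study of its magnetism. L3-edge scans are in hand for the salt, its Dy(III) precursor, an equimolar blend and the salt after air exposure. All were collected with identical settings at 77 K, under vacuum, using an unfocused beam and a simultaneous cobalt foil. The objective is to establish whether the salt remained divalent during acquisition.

The primary criterion will be loss of the precursor's rising-edge shoulder. Peak position will serve only as support, because reduction to 4f⁹5d¹ lowers the white line by 1 eV or less, leaving intact material looking oxidized.

1. We will calibrate and normalize each scan, then compute d²μ/dE² with a common grid and smoothing, chosen as the lightest that reproduces the precursor's shoulder between scans.
2. We will locate the precursor's extra minimum 2–3 eV below its white-line maximum, distinguishing it from the white line's own minimum.
3. The salt will be classed as predominantly divalent if this feature is absent while both precursor and blend show it at comparable noise. A weakened minimum will indicate trivalent contamination. If the blend shows none, the test will be inconclusive.
4. First and last scans will be compared for ingrowth.
5. We will check that the salt's peak lies slightly below the precursor's and moves to the trivalent position in air. Decomposition products need not regain the shoulder.

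No purity will be quoted without a mixture series, because the detection limit is unknown.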